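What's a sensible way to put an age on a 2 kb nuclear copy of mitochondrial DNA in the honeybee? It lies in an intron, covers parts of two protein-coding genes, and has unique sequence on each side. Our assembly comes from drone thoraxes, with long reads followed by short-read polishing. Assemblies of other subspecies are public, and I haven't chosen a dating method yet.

**Best answer:** Any clock will count differences between the copy and its source, and in your library the source greatly outnumbers the copy. Software that builds a consensus can mistake a rare sequence's real differences for errors when enough similar reads contradict them.

Thoraxes are packed with flight muscle and hence mitochondria. If their reads have displaced the insertion's own bases, you will count too few changes and call an old arrival recent.

I can't say that this happens in bees. It appears to happen occasionally in pigs, where a properly located insertion can show 98% identity instead of about 90%, giving around a fifth of its real age. Even there the mechanism is inferred.

To find out, use the intron flanks to pull the locus from the other assemblies. Align every version to the same bee mitogenome, doubled end to end to allow for circularity. Seeing the insertion in each is insufficient, as the identities should also nearly match. If yours is several points higher, rebuild it using only raw long reads that reach into the flanks. Date the corroborated sequence with rates appropriate to bees, and give a range. Without corroboration, say that it may be much older than it looks.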